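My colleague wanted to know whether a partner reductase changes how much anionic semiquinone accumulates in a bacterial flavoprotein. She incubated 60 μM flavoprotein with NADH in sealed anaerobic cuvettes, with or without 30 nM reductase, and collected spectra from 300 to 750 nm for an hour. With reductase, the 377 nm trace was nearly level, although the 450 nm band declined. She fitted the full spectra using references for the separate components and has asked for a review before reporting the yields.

The reductase is present at one molecule per 2,000 flavoproteins. Separate references become unreliable when a substantial share of the semiquinone is bound to a partner that alters its spectrum. Here, even perfectly tight one-to-one binding would occupy only 0.05% of the flavoprotein. The reductase can turn over the whole pool, but essentially every radical being observed is free. Her choice of analysis is right, and she can complete it as usual.

1. Confirm that the oxidized, semiquinone and hydroquinone references share the reaction's buffer, pH and temperature. Correct the semiquinone reference for any incomplete conversion.

2. Subtract the buffer baseline and exclude readings beyond the instrument's linear range, particularly around the NADH peak.

3. Fit each spectrum to A(λ) = l × Σ εᵢ(λ)cᵢ, where l is path length and εᵢ and cᵢ are each species' absorptivity and concentration. Include the three flavin states, NADH, and the hydroquinone–NAD⁺ charge-transfer complex if its band near 650 nm appears.

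4. Keep concentrations nonnegative and hold total flavin at its measured value.

5. Inspect the residuals across wavelength and time, since systematic features would suggest a missing species or baseline drift.

6. Check the electron balance. Starting from oxidized protein with no other acceptors, twice the NADH consumed should equal semiquinone plus twice the total hydroquinone, including any in the charge-transfer complex.

7. Divide fitted semiquinone by flavoprotein concentration at matched times, and report both conditions with uncertainty from replicates. State whether each has reached a plateau, because a catalyst may simply get the reaction there sooner.

The level trace is no obstacle. NADH consumption and hydroquinone formation can offset the semiquinone rise at 377 nm, and the full fit separates those contributions. She can report the fitted yields without additional binding controls or an independent radical count.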